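Dear Student,

When a mutant stops doing something, how do you know which defect stopped it?

One mutation in yeast's origin recognition complex, which marks where DNA copying begins, is used to prevent ATP hydrolysis. It also weakens DNA binding under stringent conditions, so experiments with it make hydrolysis seem more necessary than it is.

In Zymomonas bacteria, removing ATP synthase's catalytic portion eliminates an acid-triggered burst of ATP. But these cells also respond poorly to glucose, which needs no synthase, and nobody knows why. In each case, two defects can pass for one.

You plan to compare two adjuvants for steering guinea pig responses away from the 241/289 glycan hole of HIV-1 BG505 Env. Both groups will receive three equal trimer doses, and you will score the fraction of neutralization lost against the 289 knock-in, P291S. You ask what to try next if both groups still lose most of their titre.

Your score also pools everything that one mutation disrupts. Blocking hole antibodies is the advertised defect, while blocking neighbouring C3/V4 antibodies matches the weakened DNA binding or poor glucose response. An adjuvant that successfully redirected antibodies to C3/V4 could thus be discarded as a failure.

Before trying a third adjuvant, remap the same plasma, because P291S escape does not establish hole specificity. Run separate 241, 289 and 465 knock-ins with mutants at 339, 392 and 357–360, looking for titres that fall by more than half.

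Hole responses should lose activity at 241 and largely tolerate C3/V4 changes, though fusion-peptide antibodies can imitate them. Among samples sensitive at 357–360, read 339/392 dependence with 241 tolerated as support for C3/V4. Read T465N loss with both hole knock-ins largely tolerated as support for C3/465, remembering that T465N's discrimination is unproven.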